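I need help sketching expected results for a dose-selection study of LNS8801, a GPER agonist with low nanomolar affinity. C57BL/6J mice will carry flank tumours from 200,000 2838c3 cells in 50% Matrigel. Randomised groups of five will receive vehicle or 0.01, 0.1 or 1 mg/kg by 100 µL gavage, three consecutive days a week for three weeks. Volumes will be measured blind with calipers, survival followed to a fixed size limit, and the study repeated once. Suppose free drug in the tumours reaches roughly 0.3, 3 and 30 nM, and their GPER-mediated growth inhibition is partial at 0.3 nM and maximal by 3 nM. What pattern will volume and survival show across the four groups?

Let's put the doses beside their exposures. At 0.01 mg/kg we have 0.3 nM and partial inhibition, at 0.1 mg/kg we have 3 nM and maximal inhibition, and at 1 mg/kg we have 30 nM, tenfold more drug acting on a response that is already saturated. These are free tumour concentrations, so we need no further discount for protein binding.

Now we ask what else differs between the groups. Gavage stress and vehicle are shared, but off-target activity would rise with dose and would not cancel against the controls. To separate the top two groups, another receptor would have to be substantially engaged at 30 nM and also affect tumour growth or health. As a rough illustration, a site with 1 µM affinity would be only 3% occupied. We would need a fairly potent second target, and nothing given suggests one.

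We should also consider Matrigel, because the plug and overlying skin add to caliper readings, and a shared additive error does not cancel in a treated-to-control ratio. It can understate inhibition while tumours are small, but its contribution fades as they grow, and it cannot reorder the groups. Since survival here is time to a size limit, we expect it to follow the growth curves.

So we sketch vehicle tumours growing fastest, 0.01 mg/kg in between, and 0.1 and 1 mg/kg overlapping with the smallest volumes. Survival is shortest with vehicle, intermediate at 0.01 mg/kg, and longest and similar at the two higher doses. With five mice per group, the intermediate curve may not separate clearly from its neighbours in each run, and maximal inhibition need not mean cure, so growth may resume after dosing ends. We would select 0.1 mg/kg as the lowest tested dose giving the full effect.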